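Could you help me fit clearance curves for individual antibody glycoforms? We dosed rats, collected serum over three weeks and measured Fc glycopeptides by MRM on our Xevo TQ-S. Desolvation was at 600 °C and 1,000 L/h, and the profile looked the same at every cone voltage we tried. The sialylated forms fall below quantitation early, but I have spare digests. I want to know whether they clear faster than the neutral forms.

Before fitting, check whether your source is destroying sialylated signal. Heat and gas can strip sialic acid while cone voltage changes nothing. At a sialylated parent's retention time, measure its area P and the area D of the form lacking one sialic acid, keeping the native smaller form chromatographically separate. Calculate F = D/(D + P). Vary desolvation temperature, gas flow and capillary voltage factorially around 400 °C, 400 L/h and 3 kV, expecting most from the first two. Choose minimal F with adequate signal, rerun your digests, and then fit clearance.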